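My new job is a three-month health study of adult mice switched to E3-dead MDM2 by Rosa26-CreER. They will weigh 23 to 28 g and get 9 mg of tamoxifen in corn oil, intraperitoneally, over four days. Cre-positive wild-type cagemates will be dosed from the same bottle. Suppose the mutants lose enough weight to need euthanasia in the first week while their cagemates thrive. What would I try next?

The obvious suspect would be tamoxifen or Cre toxicity, but healthy cagemates with the same Cre and the same bottle would rule out either as a sufficient cause.

What bothers me more is that I'd be disturbing a tissue at the very moment I make it hypersensitive. A knock that normal animals absorb can become destructive once the brake on their response is weakened. However carefully I match the controls, they can't show this, because their brake still works.

In my mice the weakened brake is MDM2, and the knock is probably the pool of oil and drug around the intestine while p53 piles up. I could end up reporting that adults can't live without the ligase activity, and abandoning a feasible study. Cutting the dose would muddy things, since any survivors might simply be less switched.

For this allele, intraperitoneal dosing can severely injure the gut, whereas the same amount given subcutaneously is tolerated with similar recombination. That rests on few animals, so I'd start with a small pilot, once our protocol covers the route. I'd give 3 mg on day 1 and 2 mg on days 2–4, which at 20 mg/mL is 150 µL and then 100 µL, rotating sites over the back and checking for leaks. I'd weigh daily, take gut sections at days 5 and 10, and confirm induction by allele-specific PCR and p53 staining.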